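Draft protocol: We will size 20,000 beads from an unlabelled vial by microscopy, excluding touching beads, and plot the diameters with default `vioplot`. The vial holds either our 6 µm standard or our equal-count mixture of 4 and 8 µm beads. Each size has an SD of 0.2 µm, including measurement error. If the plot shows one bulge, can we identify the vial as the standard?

Comments: This decision rests on a smoothed outline, and such outlines can merge neighbouring peaks. Default `vioplot` can show one bulge for groups about 2.5 SD apart, probably through oversmoothing. That requires a valley narrow enough to be filled from either side. Your mixture's peaks would be 20 SD apart, with a long empty stretch between them, and would appear as separate lobes. One bulge therefore distinguishes your two candidates, and the protocol can stand.

1. Measure the beads as planned.
2. Draw the default violin.
3. Label the vial as the standard for one bulge at 6 µm, or as the mixture for lobes at 4 and 8 µm.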